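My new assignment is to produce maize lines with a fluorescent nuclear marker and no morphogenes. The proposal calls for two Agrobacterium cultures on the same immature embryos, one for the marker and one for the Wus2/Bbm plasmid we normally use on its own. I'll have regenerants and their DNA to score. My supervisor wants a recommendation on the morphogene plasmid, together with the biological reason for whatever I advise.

Our plasmid's record tells me that it helps cells that receive it. I now need it to help cells that don't. In RTx430 sorghum, an Axig1:Wus2 vector can fail at that job despite working alone, on thin evidence, whereas pGL190, with PLTP driving Wus2 and Bbm, succeeds. I can't assume that contrast holds in maize.

As for the reason, I must say that it is unsettled. Axig1 might make too little WUS to stimulate neighbouring cells. Other vector differences, or embryo and culture conditions, could equally be responsible. I therefore can't choose by promoter strength.

I can measure performance directly. I'll divide one embryo batch between our plasmid and pGL190, using the same marker culture, with each culture alone as a control. PCR will remove escapes and morphogene carriers, and adaptor-ligation PCR with a wild-type control will distinguish plants sharing an embryo. I'll compare independent clean events per embryo, since early glow shows only delivery.

If both fail, I'll check delivery, selection, embryos and construct. Otherwise I'll recommend pGL190 unless ours does as well.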